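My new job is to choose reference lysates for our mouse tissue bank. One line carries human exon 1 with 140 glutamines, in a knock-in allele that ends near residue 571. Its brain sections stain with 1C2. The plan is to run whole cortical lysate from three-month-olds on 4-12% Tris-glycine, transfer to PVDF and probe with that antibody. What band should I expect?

Any prediction I make would rest on a DNA sequence and on staining in a different assay. Neither tells me what reaches a membrane and can be seen there. Gene products get shortened, and a site that is accessible in one preparation may not be in another.

On paper I'd expect a long product with a strong polyglutamine signal. In fact, this allele gives an exon 1-sized species, which proteolysis or incomplete splicing could produce, and the longer protein may never show. At endogenous levels 1C2 can miss the short species, possibly because of its conformation, and PVDF can lose it. So I may get no band at all, and reject perfectly good tissue.

I'll switch to nitrocellulose and mEM48, starting at 1:50. Then I expect soluble protein near 50 kDa, with any aggregates in the stacking region, which I'll also transfer. The bank's record must name the gel, since the band can sit near 100 kDa on Tris-acetate. Not every laboratory finds the same, so I'll check against the original method on duplicate lanes. Each set gets a repeat-matched exon 1 transgenic lysate to mark the position, and a wild-type lysate, because mouse IgG heavy chain also runs at 50 kDa.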